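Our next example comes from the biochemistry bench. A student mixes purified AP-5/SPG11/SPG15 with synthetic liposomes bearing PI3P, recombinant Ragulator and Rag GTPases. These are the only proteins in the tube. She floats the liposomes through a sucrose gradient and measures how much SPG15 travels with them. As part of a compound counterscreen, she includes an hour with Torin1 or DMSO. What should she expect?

Most of you would start by predicting no change, and here you would be right. In fed HeLa cells that answer fails, because Torin1 strands mTORC1 on lysosomes and SPG15 comes off, perhaps because the stranded kinase gets in its way. But look at her ingredients. There is no mTORC1 to strand. She can treat Torin1 as an ordinary negative control, calculate floated SPG15 as a fraction of input, and compare drug with DMSO. Any reproducible difference would call for the usual checks for off-target effects or assay interference.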